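A steroid that fails to make rat insulin-producing cells divide is easily written off as inactive. But if the cells have waited about a week in serum-free culture, the fault may lie with them. They remain alive while losing a response that they had in their first days, and nobody knows why.

Equally unexplained is a habit of human stem cells being converted into blood vessel progenitors. The purity of the product can depend on the medium they occupied before conversion began, and extra growth factor does not close the gap. Each experiment partly measures what happened before it started.

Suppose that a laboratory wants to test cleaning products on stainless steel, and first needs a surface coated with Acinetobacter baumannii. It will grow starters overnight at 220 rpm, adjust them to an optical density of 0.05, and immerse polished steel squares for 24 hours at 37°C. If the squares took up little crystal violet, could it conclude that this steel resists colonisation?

The reasoning would pin a weak response on the thing tested, having tried cells with only one upbringing. Since living material retains the effects of its previous conditions, it can arrive ill prepared to respond. The steel stands where the steroid did, and the shaken flask corresponds to the week of waiting or the earlier medium. The metal could get credit for a shortfall in the inoculum.

On glass, this bacterium builds much more biofilm in 24 hours when its starter has stood still than when it has been shaken, even at identical optical density. On steel, that is only a suspicion. The laboratory should grow three independent starters each way, for about 24 hours at 37°C, dilute all to 0.05, and test steel alongside glass. Heavy staining of steel from the still cultures would overturn the conclusion, and make unshaken starters the choice for the cleaning tests.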